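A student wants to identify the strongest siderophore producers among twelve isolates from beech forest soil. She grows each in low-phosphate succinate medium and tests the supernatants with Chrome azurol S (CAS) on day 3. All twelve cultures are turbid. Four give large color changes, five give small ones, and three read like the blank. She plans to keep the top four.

**1. Do her readings justify discarding the other eight?**

No, because she has tried only one carbon source. A capable strain may make very little siderophore on succinate and a great deal on glucose, and healthy growth does not rule this out. Glucose can conceal producers as well. No substrate is known to be best for every strain, so her most important change is to test both side by side.

**2. How should she set up the next cultures?**

She should preculture all twelve in rich medium, wash three times with saline, and transfer them to M9-type medium without added iron. Each gets separate cultures on 20 mM glucose and on succinate, plus another substrate, such as 5 mM benzoate, where feasible. Sampling on days 3, 5, and 9 allows for titers that rise late or decline.

For several isolates, she should compare roughly 70 mM phosphate with one-tenth of that, record biomass and final pH, and retain full strength if it yields more. Reduced phosphate can leave little more than a third of the titer, although the loss may depend on strain and buffering.

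**3. How does she turn those cultures into a ranking?**

Phosphate interferes with CAS, so she dilutes full-phosphate supernatants and their blanks fivefold in water, going further if readings exceed the linear range. Diluted medium should read like water with the reagent. If dilution hides weak producers, she uses low phosphate for them.

She adds reagent, waits for a stable absorbance at 630 nm, and computes (blank − sample)/blank. A desferrioxamine B curve prepared in equally diluted medium gives a concentration, which she multiplies by the dilution factor.

Each isolate is ranked by its maximum across conditions, with similar values tied because the assay is semiquantitative. She also plates them on CAS agar. A halo despite negative liquid readings, or poor liquid growth, calls for another medium before rejection.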